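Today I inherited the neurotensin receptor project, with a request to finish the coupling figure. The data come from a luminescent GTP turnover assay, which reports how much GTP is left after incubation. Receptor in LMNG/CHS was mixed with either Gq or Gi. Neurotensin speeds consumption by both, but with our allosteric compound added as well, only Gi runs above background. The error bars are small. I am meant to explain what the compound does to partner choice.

My whole explanation would rest on one absent response, so what else could remove it? The receptor was in detergent in every well. Micelles can knock out a single pairing of ligand condition and G protein, CHS notwithstanding, and reading GTP consumption instead of nucleotide binding does nothing to change that. I can't take comfort from the Gi activity or the tight errors, since both are compatible with either explanation.

First I'll ask whether anyone has already shown this selectivity in membranes, which would settle the concern. Otherwise I need lipid data. I'll put the same batch into 12% DMPC:CHAPSO bicelles at 2.8:1 and check that the luminescence reagents tolerate them. Each G protein gets vehicle, neurotensin, compound and the combination, with ligands saturating. I'll run Dunnett's test against vehicle in bicelles, because basal turnover may shift.

If Gq turnover comes back, my caption will say that the loss depends on the receptor's surroundings. If it doesn't, and the combination also fails to raise IP1 in cells, I can credit the compound. I can't predict which, so the figure stays provisional.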